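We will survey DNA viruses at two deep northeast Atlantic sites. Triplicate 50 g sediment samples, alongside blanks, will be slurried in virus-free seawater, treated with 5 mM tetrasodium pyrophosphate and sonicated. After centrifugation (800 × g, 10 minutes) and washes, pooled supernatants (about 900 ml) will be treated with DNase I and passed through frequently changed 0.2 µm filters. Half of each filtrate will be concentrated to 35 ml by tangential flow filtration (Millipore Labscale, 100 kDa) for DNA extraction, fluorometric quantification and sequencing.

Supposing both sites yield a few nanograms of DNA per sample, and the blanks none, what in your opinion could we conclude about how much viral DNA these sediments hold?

You could conclude that both sediments contain recoverable DNA in the viral size fraction, but the yield would be only a lower bound, probably far below what they hold. It would not show that the sites are poor in viruses, or that they contain similar amounts.

Half of each filtrate represents 25 g of sediment, so a few nanograms is roughly 0.1 ng per gram. A 50 kb double-stranded genome weighs about 5 × 10^-8 ng, making this equivalent to around two million viruses per gram. Deep-sea surface sediments commonly hold very roughly 10^8 to 10^9 per gram. Smaller genomes would close some of that gap, but the shortfall points to heavy loss during processing.

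The tangential flow step is a strong suspect. A 100 kDa membrane should retain viruses, but reducing 450 ml to 35 ml circulates them repeatedly over the membrane and tubing, together with fine minerals and organic colloids. Viruses can adsorb, lodge in the fouling layer or be damaged, and so never reach the extraction. A modest, known loss could be corrected for. Here it is unmeasured, could account for most of the sample, and may vary with each site's sediment. Incomplete detachment and retention on the 0.2 µm filters push in the same direction, although changing those filters often helps. Clean blanks say nothing about any of these losses.

Before the survey, I would count virus particles by epifluorescence microscopy in the supernatant, the 0.2 µm filtrate and the retentate, and carry a known phage spike through the procedure for each sediment. I would also collect the unused half of each filtrate directly on 0.02 µm filters and extract it in parallel. A much higher yield from that half would implicate the tangential flow route and justify switching to direct filtration.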